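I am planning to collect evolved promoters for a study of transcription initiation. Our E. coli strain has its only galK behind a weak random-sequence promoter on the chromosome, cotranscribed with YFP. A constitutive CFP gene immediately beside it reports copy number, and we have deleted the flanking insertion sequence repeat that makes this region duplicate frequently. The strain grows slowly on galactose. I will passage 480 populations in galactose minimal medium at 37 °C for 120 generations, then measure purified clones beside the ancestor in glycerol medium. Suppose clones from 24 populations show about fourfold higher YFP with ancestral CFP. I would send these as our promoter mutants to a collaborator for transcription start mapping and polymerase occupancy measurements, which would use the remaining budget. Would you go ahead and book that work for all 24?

Fourfold YFP could come from a stronger promoter or from four copies of the old one, and your only measurement separating them is CFP. Does it count the gene under selection? It counts itself, and the cell gains nothing from extra CFP. A duplication ending between it and the galK and YFP cassette would improve growth, could expand by recombination, and would pass your screen. Deleting the repeat closes the commonest route to duplication but leaves those that need no repeat.

Even a rare route could account for 24 populations out of 480, especially if few substitutions improve this particular promoter. Limited experimental evidence from such strains suggests that amplification can explain most clones of this kind, although that is no forecast for your sequence.

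I would hold the booking and run qPCR for galK itself, normalised to a distant single-copy gene and to the ancestor. Prepare the DNA from galactose cultures so that unstable copies are retained, and sequence each promoter too. Send only clones carrying a promoter mutation whose expression remains raised after dividing by copy number. Otherwise you risk spending the remaining budget mapping the ancestral promoter many times over.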